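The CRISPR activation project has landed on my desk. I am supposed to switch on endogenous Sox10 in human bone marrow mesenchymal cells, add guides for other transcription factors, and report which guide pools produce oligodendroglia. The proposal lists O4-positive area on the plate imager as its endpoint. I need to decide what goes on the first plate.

O4 might flatter every pool. A Sox10 transgene alone makes adult rat adipose stromal cells O4-positive and proliferative without fully converting them. Whether CRISPR activation does that in human marrow cells needs testing. I will grow non-targeting, SOX10-only and SOX10/OLIG2/ZNF536 wells for six weeks, then count small, branched cells positive for myelin-associated glycoprotein. If they arise chiefly with the triple, that becomes my score. Otherwise the fault could lie with marker or conversion, so I will verify delivery and activation before dropping any pool. Those three conditions go on plate one.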